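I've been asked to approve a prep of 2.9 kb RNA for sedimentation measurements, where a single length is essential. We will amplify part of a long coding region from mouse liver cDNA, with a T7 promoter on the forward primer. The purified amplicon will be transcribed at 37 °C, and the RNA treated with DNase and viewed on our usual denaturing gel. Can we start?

This is a long stretch picked for its size, which makes me wonder what else comes with it. DNA used as padding can carry unmarked signals that end copying early. At this length, I think of transcripts extended into plasmid backbone, where a pUC origin can stop about half the T7 polymerases, probably by mimicking a terminator. That would give us a second, slower-sedimenting species.

For that to happen, though, the polymerase has to encounter a plasmid origin. Our template comes straight from mouse cDNA and gets its promoter from a primer. It never passes through a vector, so none of its 2.9 kb is backbone.

I'll approve the plan unchanged: amplify, purify, transcribe, digest the DNA and run the customary gel.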